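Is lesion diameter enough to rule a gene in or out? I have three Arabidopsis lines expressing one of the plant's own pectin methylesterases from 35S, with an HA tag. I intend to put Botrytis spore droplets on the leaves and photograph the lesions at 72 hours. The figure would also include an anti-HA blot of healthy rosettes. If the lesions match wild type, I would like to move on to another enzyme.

Most people do just that, blotting healthy plants and trusting 35S to stay constant. The flaw is that lesions develop in infected tissue, where the gap between your lines and wild type may be quite different.

In Arabidopsis leaves infiltrated with Pseudomonas, 35S transgene output can go down, stay level or go up in roughly a day, with unexplained disagreement between labs. That predicts no direction for Botrytis, but it is good reason to look. Infection can also induce a plant's own copy of a gene, letting wild type catch up. Your HA blot could never reveal that, because wild type has no tag.

I would do this:

1. Grow extra plants of all three lines and wild type. Give at least three of each the spores, and another three the droplet medium alone.
2. Sample early, with 14 to 20 hours as a reasonable starting point, and again at 72 hours. Punch equal discs at the droplet sites, taking the living lesion margin once there is one, and match those positions on mock leaves.
3. Probe with an antibody that recognises the enzyme with or without HA. If you lack one, use RT-qPCR primers that amplify both native and transgenic messages but no other family members, and word your claim in terms of transcript.
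4. Correct for total protein, or use reference transcripts you have confirmed are stable under Botrytis. Avoid rotted centres, where much of the protein may be fungal.
5. See whether infection changes each line's level. If so, put the infected value in your figure. If not, the healthy value applies, though only to this setup.
6. Above all, compare each infected line directly with infected wild type at both times.

If the lines stay clearly ahead and the lesions match, report no detectable effect of overexpression and move on. If they lose their lead, keep the enzyme on your list as unresolved.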